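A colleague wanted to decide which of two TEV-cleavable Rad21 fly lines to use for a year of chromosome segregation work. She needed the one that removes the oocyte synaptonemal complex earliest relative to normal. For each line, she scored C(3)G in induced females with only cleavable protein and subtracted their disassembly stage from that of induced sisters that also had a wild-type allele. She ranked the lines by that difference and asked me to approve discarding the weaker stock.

Cutting cohesin that is already in place can hasten disassembly even when a wild-type allele supplies intact protein. Normal null/+ flies offer no guarantee here, since they never suffer that loss. Each of her reference groups may thus carry roughly half of its own line's phenotype. The fraction need not be equal between lines, so her subtraction could shrink their difference or reverse a close ranking.

I advised keeping both stocks. For each, she should breed cleavable-only sisters with and without the protease, score about 30 ovarioles per genotype, and compare them by a Mann-Whitney test. The ranking should use the disassembly stage without protease minus the stage with it. Initial assembly must be normal, and both protease-expressing wild-type flies and uninduced null/+ flies should agree with the new baselines.

Her existing reference females belong in the analysis as partial-loss groups, including in the later segregation work. Because laboratories differ on whether such females are affected, she should also test them against uninduced heterozygotes from each line.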